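Grind up blood vessel cells making extra DLC1, find their signalling protein Rho as active as ever, and you might declare DLC1 idle. You'd be wrong. It blocks Rho activation at the bottom membrane, and Rho from elsewhere swamps that difference.

Now take a plant given a virus resistance gene. It yellows much less, but its leaves still curl, so an overall severity grade shows little benefit. In both cases, a strong local effect fades into a total.

Let's take that to the clinic.

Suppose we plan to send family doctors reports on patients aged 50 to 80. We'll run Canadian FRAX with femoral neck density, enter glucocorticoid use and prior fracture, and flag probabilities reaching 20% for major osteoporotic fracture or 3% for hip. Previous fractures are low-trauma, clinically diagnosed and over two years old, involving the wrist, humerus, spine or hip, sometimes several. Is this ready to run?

Look at where several things become one. Every history turns into the same "yes", and a common weight shortchanges any subgroup with unusually high risk. That box is our cell extract or severity grade, and vertebral and multiple fractures are what gets buried. Some of those patients would go unflagged.

So we need another step. We can't remeasure the parts, as the biologists can, but we have empirical corrections, which apply even with density entered. For two or more fractures, multiply major fracture probability by 1.3 and hip probability by 1.7. For one clinical vertebral fracture, use only the 1.3, and never apply it twice. Leave other single fractures alone, even a hip, which you couldn't have guessed from the analogy. Then set your flags on the adjusted numbers.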